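A modeller comparing magnesium and calcium binding would naturally think it fair to scale both ions' charges by the same factor. Yet the customary factor can describe magnesium acceptably while making calcium bind too weakly, probably because bound calcium retains more charge. The simulated protein acquires a false preference.

A geneticist might likewise give every fly strain a fresh sealed microplate weekly. Some strains tolerate this, while others die early, probably through accidents with condensation, and appear to age faster. In both cases, equal treatment imposes unequal handicaps that pass for properties of the subjects.

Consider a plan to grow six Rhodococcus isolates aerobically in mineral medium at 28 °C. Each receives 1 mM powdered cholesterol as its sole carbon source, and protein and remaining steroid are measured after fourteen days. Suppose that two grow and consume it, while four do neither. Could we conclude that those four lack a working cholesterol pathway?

Six different organisms are being judged on one presentation of their food. Such a test confounds ability with fit to the conditions, and underrates whichever candidates fit worst. The powder corresponds to the scaling factor or the weekly transfer, and the four failures may correspond to calcium or the sensitive flies. The likely error is an undercount of degraders. The two successes show only that powder suits those two.

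The conclusion would therefore be premature. Some cholesterol degraders need tyloxapol, some need methyl-β-cyclodextrin, some accept either and some need neither. The mechanism is unestablished, and the requirement cannot be deduced from solubility or growth on another steroid. Retest the four with 0.5–1.5% methyl-β-cyclodextrin and, separately, 0.05–0.5% tyloxapol, at levels they tolerate. For each condition, subtract the protein in a steroid-free culture and measure removal against an uninoculated flask. If all three deliveries fail, report growth as not detected under those conditions.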